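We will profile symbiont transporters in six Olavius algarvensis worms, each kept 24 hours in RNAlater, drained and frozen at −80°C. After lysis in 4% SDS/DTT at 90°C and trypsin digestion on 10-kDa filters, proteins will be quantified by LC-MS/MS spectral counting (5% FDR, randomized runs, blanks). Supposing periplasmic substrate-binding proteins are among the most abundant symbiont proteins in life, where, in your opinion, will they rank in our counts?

Consider what a binding protein experiences once the worm enters RNAlater. It sits soluble in the periplasm of a bacterium just beneath the cuticle, so it could conceivably leak out and be discarded when you drain the tube. But classical periplasmic release depends on a sudden shift into dilute medium, usually after weakening the outer membrane. Here the cell meets concentrated sulfate salts, which draw out water and precipitate proteins in place. Even if EDTA loosens the membrane, the protein is poorly soluble and still enclosed by the worm. You have no water rinse, and hot SDS then dissolves the whole specimen. Demoting an abundant protein substantially would take a severalfold selective loss, which is unlikely.

The symbiont could also respond to the salt by changing its proteome. However, a worm only a fraction of a millimetre thick should be penetrated within roughly minutes, far too quickly for these bacteria to replace a large protein pool. For the remaining hours, synthesis and proteolysis are largely arrested. Afterwards, the unfolded proteins, typically 30 to 60 kDa, should stay on your filters and yield plenty of tryptic peptides.

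I expect them to rank among the most abundant symbiont proteins in your counts, much as in life, particularly within the sulfate-reducing symbionts. Host proteins and major enzymes of the dominant sulfur oxidizer may outrank them in the combined list, so rank within each symbiont and normalize for protein length. Your preservation protocol can stay as it is.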